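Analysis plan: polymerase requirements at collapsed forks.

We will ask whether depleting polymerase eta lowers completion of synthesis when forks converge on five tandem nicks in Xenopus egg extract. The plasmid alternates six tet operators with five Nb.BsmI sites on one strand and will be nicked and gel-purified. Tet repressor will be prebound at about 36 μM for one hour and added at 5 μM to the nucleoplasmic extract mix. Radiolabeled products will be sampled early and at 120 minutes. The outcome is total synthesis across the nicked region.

These data arise when converging forks turn a nick into a break in one of the two daughter molecules. That daughter contributes a labeled fragment spanning the region only if synthesis is completed.

Tandem sites give a misleading answer in Xenopus egg extract when they are five Cas9 H840A targets. Those collapse forks efficiently with no detectable completion, although one target gives detectable synthesis, so a Cas9 array needs a one-target comparison. Our plasmid never meets Cas9, and purification removes its nicking enzyme. Five such nicks, protected by repressor, give nearly complete collapse and control-level synthesis in this extract. We will use the substrate as designed.

1. Mock-depleted and depleted extracts will each receive plasmid with and without repressor. Omitting repressor lets the nicks reseal and supplies the no-collapse control.
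2. We will quantify linear monomers, L, and circular monomers, C, in undigested early samples. The collapsed fraction will be f = 2L/(L + C), calculated separately for each extract so that a change in breakage is not read as a change in repair.
3. Products from 120 minutes will be purified and digested. Because repair often deletes repeats, the signal for the nick-spanning fragment will include its shortened forms.
4. That signal will be divided by a control fragment from elsewhere on the plasmid, and then by the corresponding ratio in the matching no-collapse reaction.
5. The expected value without repair will be 1 − f/2, adjusted for replication efficiency. We will score completion as the excess over it, divided by f/2. Loss of the linear band will not count, because breaks can disappear without detectable synthesis.
6. Depleted and mock-depleted values will be paired within each independent experiment.

We will proceed with the five-nick plasmid and report the mean paired difference in completion with its confidence interval.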